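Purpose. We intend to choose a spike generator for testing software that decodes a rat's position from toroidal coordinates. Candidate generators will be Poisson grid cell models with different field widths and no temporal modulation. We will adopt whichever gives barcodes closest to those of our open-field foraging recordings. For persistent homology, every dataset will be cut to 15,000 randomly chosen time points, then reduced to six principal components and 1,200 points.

Rationale. The choice of generator rests on a comparison that subsampling can reverse. Compared with the most active vectors, random time points severely degrade the recorded torus but improve that of non-oscillating Poisson cells. We could therefore select a poor generator merely because it resembles a degraded recording. Highly active moments in recordings may be clearer because they fall on oscillation peaks with more regular patterns, or because of shared changes in gain of any kind.

Step 1. From one recording and one matched Poisson simulation, we will extract the 15,000 most active vectors and a few random sets of the same size. All later processing will be identical.

Step 2. We will score H1 and H2 separately against an ideal torus, which has two long H1 bars and one long H2 bar. A torus verdict will require a good match in both.

Step 3. We will add an oscillating candidate. Its rates will all be multiplied by a single rectified sum of cosines, scaled to leave mean rate unchanged. The sum will use 200 frequencies spaced logarithmically from 1 to 50 Hz, with amplitude 0.25/√f, increased to 0.5/√f at 4 Hz and 0.8/√f at 8 Hz. This makes a simulation respond to selection as recordings do, which higher firing rates alone do not achieve. It also improves the match to recordings when the most active vectors are used.

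Step 4. We will ask whether changing the rule alters the ranking or torus verdict beyond the variation among draws. If it does, we will try a main analysis covering every recording and candidate under both rules, with about 20 draws and simulation runs. This will reveal any dependence on selection without settling which rule is more faithful.

Decision. If one generator wins under both rules, we will adopt it and document the check. If the winners differ, we will report both and test the decoder on each.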